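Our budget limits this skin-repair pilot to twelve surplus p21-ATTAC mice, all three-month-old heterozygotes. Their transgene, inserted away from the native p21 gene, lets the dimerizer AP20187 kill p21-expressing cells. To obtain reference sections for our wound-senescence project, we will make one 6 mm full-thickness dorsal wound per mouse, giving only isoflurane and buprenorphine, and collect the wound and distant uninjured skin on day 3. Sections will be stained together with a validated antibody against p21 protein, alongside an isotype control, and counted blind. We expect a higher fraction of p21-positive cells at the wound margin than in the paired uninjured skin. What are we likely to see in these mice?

These mice carry a cell-killing transgene, so I first need to know whether it would remove the cells being counted. The ATTAC caspase depends on dimerization by AP20187, and the animals receive only isoflurane and buprenorphine. Neither is a dimerizer, so p21-expressing cells should remain.

Could being heterozygous reduce p21 itself? That would matter for a knock-in disrupting the native gene, but this insertion is elsewhere. Both native copies are intact, and the antibody detects their protein. For this purpose, I can treat the animals as essentially ordinary young mice.

Next I consider age and timing. At three months, uninjured skin should have a fairly low background, with some positive cells in differentiating epidermis and follicles. Injury induces p21 through stress and growth-factor signalling within hours to days, so day 3 need not coincide with peak senescence to show an increase. The margin will also contain proliferating keratinocytes and incoming leukocytes, which enlarge the denominator. That could moderate the rise, but the migrating epidermal edge is largely out of cycle, and stressed stromal cells and some infiltrating cells can express p21 too. Positive staining won't by itself establish senescence, but the stated prediction concerns only p21.

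The anaesthetic and analgesic reach both sampled sites, so neither should create a local difference. Staining together, a validated antibody, an isotype control and blind counting address batch effects, sticky inflamed tissue and scoring bias. Twelve pairs give about 80% power for a mean difference of 0.9 standard deviations of the paired differences, which is reasonable for a reference pilot.

I therefore expect a higher fraction of p21-positive cells at the day-3 wound margin than in distant skin in most mice, probably in both the edge epidermis and the adjacent dermis, much as in wild-type animals. The size of the increase remains to be measured. These surplus mice suit the purpose, and I would go ahead as planned.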